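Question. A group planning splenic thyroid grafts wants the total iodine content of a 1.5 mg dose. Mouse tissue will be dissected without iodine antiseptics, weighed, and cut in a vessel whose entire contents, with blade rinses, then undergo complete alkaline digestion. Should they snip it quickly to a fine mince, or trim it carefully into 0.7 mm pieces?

Model answer. Contamination from skin preparation is the obvious fear, but no iodine antiseptic is used.

Fine division does rupture more of the compartments in a tissue, which matters whenever they must function afterwards. This probably accounts for 0.2 mm thyroid grafts sometimes vanishing from the spleen while 0.7 mm grafts live, a finding that varies among labs and needs checking in any survival experiment.

Follicles may well burst here too, but their iodine stays in the vessel and all of it is assayed. The total is the same whether they are whole or broken. The group should take the quicker route: mince finely, rinse the blades into the vessel, digest everything, and report iodine per weighed dose.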